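A wheat leaf cut in February, frozen in the laboratory and measured by fluorescence, predicts its variety's winter survival better than one cut in December. The freezer programme is identical, but the February leaf has lived through weeks of frost, which possibly conditions its membranes. What an organism has lately experienced can decide how it meets a standard challenge.

**Exercise**

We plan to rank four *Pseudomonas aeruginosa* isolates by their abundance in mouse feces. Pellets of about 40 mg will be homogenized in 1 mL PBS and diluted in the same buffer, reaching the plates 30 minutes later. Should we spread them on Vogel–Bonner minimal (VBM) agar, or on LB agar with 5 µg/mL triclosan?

**Solution**

The cells wait without nutrients just before selection, and a state acquired while waiting can persist into the test. The buffer is their winter weather, and the selective plate their freezer. But whereas frost improves the leaf assay, this history spoils the count, and could scramble the ranking.

Choose VBM. After half an hour in PBS, normally resistant *P. aeruginosa* can remain viable yet form far fewer colonies on LB-triclosan. The mechanism is unknown, and the loss varies with strain and apparently with plating density, so no fixed correction works. VBM without triclosan selects by metabolism and recovers PBS-exposed cultures as well as plain LB does. Dilute 20 µL into 180 µL, plate several dilutions, and confirm that counts fall about tenfold at each step.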